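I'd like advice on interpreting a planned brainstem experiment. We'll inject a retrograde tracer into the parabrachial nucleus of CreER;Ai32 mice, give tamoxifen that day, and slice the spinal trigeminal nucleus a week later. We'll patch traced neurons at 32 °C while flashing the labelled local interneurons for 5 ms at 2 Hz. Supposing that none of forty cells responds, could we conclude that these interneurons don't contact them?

A negative result is informative only if the stimulus was delivered, and yours relies on a gene that has only just been unlocked. Cells may need much longer to amass a protein than to begin making it. Until then, every trial can fail for the same reason, however many you run.

By tying tamoxifen to the tracer injection, you give the opsin only the week allotted to transport. If the interneurons stay below threshold, forty connected neurons could all be silent, and you would dismiss a real circuit.

So that result wouldn't support your conclusion. With induced Ai32, the interval since recombination can decide whether light produces any spikes. One dorsal horn line barely depolarizes at one week and needs about three, probably owing to slow opsin build-up. For trigeminal cells this is a suspicion, which recording from the interneurons themselves would settle.

Give tamoxifen at least two weeks before the tracer, making three before slicing. Under the mapping light, measure the interneurons' spike probability and jitter from rest at 0.1, 2 and 10 Hz. Don't assume that 2 Hz is gentle, as some spinal populations often fail there even with constitutive expression. Start the search with ten pulses at 0.1 Hz, and count silent targets as evidence only once presynaptic firing is verified.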